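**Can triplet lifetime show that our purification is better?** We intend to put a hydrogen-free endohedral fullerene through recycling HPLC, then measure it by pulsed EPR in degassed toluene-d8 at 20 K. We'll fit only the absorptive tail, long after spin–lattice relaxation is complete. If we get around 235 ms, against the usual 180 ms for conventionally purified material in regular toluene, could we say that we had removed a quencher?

**Best answer:** Mistaking spin relaxation for triplet decay is the classic trap, and your late fitting window avoids it.

However, you are comparing two slow decays across different media. A lifetime reveals only the sum of the loss rates, so removing a weak route through the medium looks just like removing an impurity.

Your supposed quencher would be worth 1.3 s⁻¹. The solvent swap could account for all of that, probably by replacing C–H vibrations with less receptive C–D ones, so the extra chromatography might get credit for nothing.

A deuterated glass can lengthen this sort of lifetime even with no hydrogen on the chromophore. Sparse evidence puts the gain near a third, so 235 ms is plausible with no improvement in purity. Remeasure both grades in toluene-d8, degassed and frozen identically. Flash at about 0.5 Hz, follow the echo for at least 1.3 s, and check that 0.25 Hz gives the same answer. Claim a benefit only if a difference remains in the matched solvent.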